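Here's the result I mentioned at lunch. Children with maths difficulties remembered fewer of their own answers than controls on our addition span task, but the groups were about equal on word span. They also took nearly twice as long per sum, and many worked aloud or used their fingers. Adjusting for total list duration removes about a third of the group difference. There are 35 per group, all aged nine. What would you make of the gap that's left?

My best bet is that the remaining gap reflects how they solve the sums. Counting aloud blocks rehearsal and produces number words that compete with the stored answers, and duration captures neither. I'd consider these explanations in order.

1. Counting is causing interference. If you have recordings, code strategy and see whether recall errors are operands or counting steps. An excess of those, especially on counted lists, would support this.

2. Total duration undercorrects for time. What matters is how long each answer waits, so refit at item level with that delay, serial position, list length and a random effect for child. Then add the steps or time taken on the answer's own sum, since an answer reached in several steps can be harder to recall even after the same wait.

3. They have trouble holding numbers in particular. Equal word span leaves that open, and a quick digit span would test it.

4. They have a broader difficulty combining storage and processing. That predicts a gap on a non-numerical task such as listening span too.

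I'd also bootstrap that "third". With 35 per group its interval will be wide, and if the groups barely overlap in speed, the adjustment is largely extrapolation.

After the reanalysis, the best experiment is to tailor the sums so that both groups take equally long and use similar strategies. Don't simply ban fingers or speech, which would penalise the children who rely on them. I'd only argue for a working memory deficit if the gap survives that matching.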